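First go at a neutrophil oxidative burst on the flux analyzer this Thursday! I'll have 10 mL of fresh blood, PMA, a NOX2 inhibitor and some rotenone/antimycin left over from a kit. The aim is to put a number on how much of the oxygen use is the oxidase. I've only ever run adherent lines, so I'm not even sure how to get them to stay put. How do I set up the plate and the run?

Spin them onto a Cell-Tak-coated plate, block the mitochondria, then compare the PMA response with and without your NOX2 inhibitor. These amounts assume a 96-well instrument.

1. On Wednesday, hydrate the cartridge. Coat wells with 25 µL of Cell-Tak at 22.4 µg/mL in bicarbonate buffer for 20 minutes, rinse twice with water, dry and refrigerate. Poly-D-lysine is a workable substitute.
2. On Thursday, isolate promptly from anticoagulated blood by magnetic negative selection, or by density gradient and dextran if cost matters. Expect 10 to 30 million cells. Keep them at room temperature in calcium-free buffer, never vortex, and aim to run within two hours.
3. Resuspend in XF RPMI, pH 7.4, with 10 mM glucose to fuel NADPH production. Plate 50 µL per well, comparing 20,000, 40,000 and 80,000 cells this first time. Leave the corners cell-free.
4. Spin at 200 g for one minute with the brake off. Rest for 25 minutes at 37 °C without CO2, check attachment, gently top up to 180 µL and warm for another 15 minutes.
5. Set up four groups with five or six wells per density: vehicle, inhibitor alone, PMA alone and inhibitor plus PMA. Match the DMSO throughout.
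6. Record three baseline cycles, then inject rotenone/antimycin (0.5 µM each final, three cycles), inhibitor or vehicle (five cycles) and PMA (100 nM final, 90 to 120 minutes). For GSK2795039, try 25 µM. For DPI, use 10 µM, remembering that it also hits other flavoproteins.
7. Calculate the area under each curve after PMA and subtract the matching unstimulated control. The oxidase fraction of the burst is one minus the inhibited response divided by the uninhibited response. Expect most of it, though incomplete inhibition will give an underestimate.

Check the raw oxygen levels as well as the rates. A strong burst can nearly exhaust the oxygen during a measurement and flatten the peak, so use the lowest density that gives a clear response.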